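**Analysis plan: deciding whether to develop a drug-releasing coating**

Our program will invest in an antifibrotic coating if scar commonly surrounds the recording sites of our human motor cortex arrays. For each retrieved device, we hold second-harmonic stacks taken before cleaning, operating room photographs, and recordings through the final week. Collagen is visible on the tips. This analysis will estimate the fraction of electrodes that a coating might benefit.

Match the tissue's vessels to the pre-insertion cortical photograph before counting any tip as scarred. Native pia also contains collagen and can be pulled over tips during removal, exaggerating the need for a coating.

We will trace vessels facing the tips, mirror the traces, and align them using the electrode grid. Matching tissue will be excluded from fibrosis scores as pia, although scar may coexist. Because validation is limited, we will confirm that shifted overlays fit worse. Large spikes on those electrodes, including late sessions, will support displacement over failed penetration. Poor recordings will leave that undecided.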